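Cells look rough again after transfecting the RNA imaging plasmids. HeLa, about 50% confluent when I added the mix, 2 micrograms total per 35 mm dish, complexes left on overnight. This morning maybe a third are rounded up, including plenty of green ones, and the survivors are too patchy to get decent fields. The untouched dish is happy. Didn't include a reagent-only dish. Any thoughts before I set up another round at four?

The likeliest cause is too much complex for too long on fairly sparse cells. At four, I'd use 1 microgram total, halve the reagent to match, and change to warm complete medium after 4 to 6 hours. Use dishes at 70 to 80% confluence. If today's are still at 50%, wait a day or drop to 0.5 micrograms.

These are the causes I'd consider, in order:

- Reagent toxicity fits best, particularly if nongreen cells are rounding too. Stay at the low end of the recommended ratio, keep serum in the dish if your reagent allows it, and leave out antibiotics.
- Overexpression could contribute if the brightest cells are the sickest. Cut the reporter plasmid first and make up the mass with empty vector. Dim cells usually give better RNA images anyway.
- Endotoxin is worth suspecting if these are minipreps or the trouble began with a new prep. Switch to endotoxin-free DNA.

To separate them, run these alongside an untouched dish, all with the same medium change:

- Give two dishes the imaging plasmids, one at 1 microgram and one at 0.5.
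- Give one dish reagent alone, at the volume used for 1 microgram.
- Give one dish 1 microgram of a trusted empty vector or plain GFP plasmid.

If reagent alone hurts, reduce or replace it. If only the DNA dishes suffer, including the trusted plasmid, lower the complex dose further. If only the imaging plasmids hurt, suspect their expression or the preps.

A four o'clock start puts the medium change at eight or later. If you can't come back, use 0.5 micrograms overnight or start tomorrow morning. Add the mix dropwise across the dish and rock it straight away, since local overdosing leaves bald patches.

Should they still look rough, try a gentler reagent such as FuGENE HD, or transfect in a six-well plate and replate onto coated glass the next day for even fields.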